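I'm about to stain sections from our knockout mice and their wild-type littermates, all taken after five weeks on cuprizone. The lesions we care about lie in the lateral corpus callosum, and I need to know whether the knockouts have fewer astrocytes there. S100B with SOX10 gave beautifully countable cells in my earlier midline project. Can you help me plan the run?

Make GFAP your first candidate this time. S100B catches nearly every GFAP-positive cell in midline lesions but can leave about a third undetected laterally, so reduced expression could resemble cell loss. That estimate is tentative and may not hold in knockouts. Pilot GFAP, S100B, SOX10 and DAPI together in both genotypes at the same lateral position. Of the SOX10-negative cells showing either astrocyte marker, work out the share each detects. Pick the one with a large, similar share in both genotypes, and confirm any deficit with an independent marker.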